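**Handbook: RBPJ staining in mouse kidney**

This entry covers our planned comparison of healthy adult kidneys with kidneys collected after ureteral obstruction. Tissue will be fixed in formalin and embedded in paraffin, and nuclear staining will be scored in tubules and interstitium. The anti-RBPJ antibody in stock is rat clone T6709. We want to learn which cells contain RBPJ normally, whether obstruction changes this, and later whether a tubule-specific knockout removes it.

A quick run with T6709 alone could wrongly report that RBPJ appears only after injury. In adult mouse heart sections, this clone gives next to no staining at rest although the protein is present, and strong staining after injury although total-RBPJ staining alters little. Results are inconsistent between labs, and whether our kidneys share the problem is something we must check.

1. Obtain a total-RBPJ antibody, so that a negative call does not rest on T6709. Cell Signaling's rabbit monoclonal is suitable for showing presence, and our best guess for the clone is D10A4 (anti-RBPSUH).

2. Cut adjacent sections from healthy kidney. Piloting on obstructed tissue alone could make T6709 look satisfactory while hiding a failure at baseline.

3. Include a no-primary section for each secondary antibody, and knockout tissue when available. These help distinguish RBPJ staining from tubular background and off-target binding.

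4. Dewax and rehydrate. For the rabbit antibody, heat-retrieve at pH 9 to expose epitopes, then block with 5% BSA to reduce nonspecific binding.

5. Apply the rabbit antibody at 1:300 or 1:2,000 overnight at 4 °C, and stain the adjacent section with T6709. Use anti-rabbit and anti-rat secondaries respectively, as the hosts differ.

6. Compare nuclei in matching compartments. This is the deciding step, since specific total-RBPJ staining beside a blank T6709 section means that T6709 is missing protein.

7. Before assessing the new knockout, verify that the antibody stains undeleted tubular nuclei clearly and loses its signal in known knockout cells. Start these tests with the rabbit monoclonal. An antibody that leaves controls blank cannot demonstrate deletion.

8. Use one antibody throughout, so that groups are comparable. Unless T6709 also proves clear and specific in healthy kidney, score the whole series with the total-RBPJ antibody.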